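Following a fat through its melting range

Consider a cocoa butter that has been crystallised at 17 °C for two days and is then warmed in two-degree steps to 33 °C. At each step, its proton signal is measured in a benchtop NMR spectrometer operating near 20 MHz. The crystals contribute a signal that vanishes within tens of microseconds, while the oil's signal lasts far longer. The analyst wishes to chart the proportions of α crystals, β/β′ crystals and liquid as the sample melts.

It is tempting to assign one curve to each phase. However, β/β′ signal that a single sinc cannot match tends to end up in the α Gaussian. A fifth or so of the signal may become fictitious α, enough to dominate the solids of a partly melted sample.

A better analysis joins 100 µs of free induction decay to a CPMG train covering the liquid relaxation. Non-negative least squares then determines only the amplitudes of preset functions.

The α class is deliberately narrow, comprising 20 Gaussians, exp[−½(t/T)²], evenly spaced over 11–13 µs. The β/β′ class is broader. It contains 40 functions exp[−½(Bt)²]·sin(At)/(At), evenly spaced over A = 0.145–0.190 rad/µs, together with 100 log-spaced exponentials over 17–45 µs. Semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) each receive 100 log-spaced exponentials. B is optimised on well-tempered fat and then held constant, usually at 0.060–0.067 µs⁻¹.

Each fraction is its class's summed amplitude divided by the total, with semisolid reported separately. Validation is limited and some misassignment persists, so representative temperatures should be checked by diffraction.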